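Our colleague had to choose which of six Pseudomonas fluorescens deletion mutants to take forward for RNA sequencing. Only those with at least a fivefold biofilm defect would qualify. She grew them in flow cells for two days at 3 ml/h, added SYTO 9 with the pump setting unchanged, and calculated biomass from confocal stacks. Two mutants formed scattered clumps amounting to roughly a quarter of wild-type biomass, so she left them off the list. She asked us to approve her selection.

Those exclusions are premature. Such gentle flow can leave unattached cells behind, and SYTO 9 stains them alive or dead, so severe defects can look moderate. Repeat the experiment with a final flush. On spare wild-type channels, find a faster flow and a duration that clear drifting cells without tearing established structures. Apply these identically to every channel, using complete medium at growth temperature. Return to 3 ml/h, stain with SYTO 9 and propidium iodide, and check that surviving clumps are viable. Choose the sequencing candidates from the retained biomass.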